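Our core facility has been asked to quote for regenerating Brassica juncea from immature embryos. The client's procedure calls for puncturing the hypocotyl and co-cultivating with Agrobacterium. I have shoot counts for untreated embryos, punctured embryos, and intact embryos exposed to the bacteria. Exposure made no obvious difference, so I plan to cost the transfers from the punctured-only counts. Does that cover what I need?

You still need the treatment the client will use, which is puncturing and inoculation in the same embryo. A lack of response in intact tissue does not tell you how wounded tissue will behave. Camelina embryos can appear indifferent to inoculation when intact, yet make about twice as many shoots with it when pricked. That effect is not firmly established, and your mustard could just as well suffer from infection.

Repeat your three groups alongside the combination, with at least three dishes of 20 embryos apiece. Include a punctured group given a sterile mock inoculum to distinguish the bacteria from the soaking and handling. Puncture immediately before inoculating, and after co-cultivation keep everything on 150 mg/L Timentin without selection.

Express each dish's count as adventitious shoots per embryo plated. Base the quote for unselected transfers on the client's embryo number multiplied by the combination's mean, with a recount at elongation. If the client wants confirmed transgenics, price those from a separate run with selection and PCR screening.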